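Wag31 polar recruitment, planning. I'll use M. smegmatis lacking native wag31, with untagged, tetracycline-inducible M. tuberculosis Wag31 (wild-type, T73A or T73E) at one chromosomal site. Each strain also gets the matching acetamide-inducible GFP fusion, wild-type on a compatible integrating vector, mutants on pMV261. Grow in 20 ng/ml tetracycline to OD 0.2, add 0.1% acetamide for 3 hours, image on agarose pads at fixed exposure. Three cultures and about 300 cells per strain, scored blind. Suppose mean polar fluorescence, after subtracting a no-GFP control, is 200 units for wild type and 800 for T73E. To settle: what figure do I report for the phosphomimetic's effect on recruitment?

Dividing 800 by 200 gives four, but I want to know what each cell went through to reach those numbers. During growth in tetracycline, both strains build their poles from untagged Wag31 made at the same chromosomal site, so they start on comparable terms. Then acetamide arrives. The wild-type cell begins transcribing one integrated copy of its fusion, while the T73E cell transcribes every copy of pMV261, roughly several to a few tens.

For three hours, the mutant cell therefore probably accumulates several times more fluorescent protein. Wag31 assembles on itself, so a larger supply can brighten the pole with no change in its tendency to go there. Expression needn't scale exactly with copy number, but a roughly fourfold excess could explain the entire result, and that is well within reach. Subtracting the no-GFP control removes only autofluorescence, and fixed exposure faithfully records the dosage difference.

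I also wonder whether that cell still has a normal pole when it reaches the pad. Excess Wag31, particularly tagged protein, can broaden poles and disturb growth, and three hours is about one generation, enough for this to begin. That is probably the smaller problem, but together with saturable or cooperative assembly, it means that dividing polar by whole-cell fluorescence is only a partial correction.

So I wouldn't report any figure for the effect on recruitment from this comparison. I can only say that polar fluorescence was fourfold higher in a strain that also had more copies of the fusion gene. I'd put all three fusions in the same integrating vector at the same site, confirm similar amounts of intact fusion by anti-GFP blot, and compare the polar fraction of total fluorescence. Meanwhile, T73E against T73A is the useful comparison, because both are on pMV261.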